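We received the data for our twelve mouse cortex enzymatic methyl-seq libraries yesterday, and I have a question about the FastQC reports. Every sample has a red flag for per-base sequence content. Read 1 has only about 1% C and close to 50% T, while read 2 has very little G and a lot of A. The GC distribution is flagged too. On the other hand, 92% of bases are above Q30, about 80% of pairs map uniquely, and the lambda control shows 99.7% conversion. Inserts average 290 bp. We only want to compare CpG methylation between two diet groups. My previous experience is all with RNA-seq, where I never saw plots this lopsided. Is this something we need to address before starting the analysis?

No, those plots are just what good enzymatic methyl-seq libraries look like, and you can start the analysis.

Unmethylated cytosines are converted and read as T. Most cytosines in mouse DNA are unmethylated, so read 1 loses nearly all its C, and T rises from about 29% to about 50%. Read 2 is the complementary strand, so it loses G and gains A. FastQC expects balanced bases, which explains both flags. Your quality, mapping, conversion and insert size are all good.

From here, I'd proceed as follows:

1. Trim adapters if you haven't already, align with Bismark or bwa-meth, and remove duplicates, which you may not have done for RNA-seq.

2. Look at the M-bias plots and exclude read ends where methylation departs from the plateau, often the first 5 to 10 bases, particularly in read 2. Count overlapping mates only once.

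3. If you included the methylated pUC19 control, confirm that it shows roughly 95% or more CpG methylation. This checks protection, whereas lambda checks conversion.

4. Extract CpG counts and merge the two strands. Expect global CpG methylation around 75 to 80%, and use PCA to look for outliers or effects of sex and batch.

5. Compare diets with DSS or dmrseq, treating each mouse as a replicate and accounting for cage or litter where your design allows. Diet effects are often small, so testing regions usually gives more power than testing single sites. Both tools handle modest coverage, so you needn't discard every site below 10 reads.

With cortex, a little non-CpG methylation, around 1 to 2%, is real neuronal biology. Leave off filters that discard reads for retained non-CpG cytosines, since they can remove neuronal reads. That signal also offers a rough check that your dissections contain similar proportions of neurons. When you write up, note that the assay reports 5mC and 5hmC together, and that 5hmC is abundant in brain.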